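When does a small effect mean only that a tool missed its targets?

Fly researchers kill chosen neurons to learn how they influence their neighbours. Nearly all may be gone by adulthood, yet much of their material can persist while the neighbours are growing. It possibly goes on supplying contact cues, softening the effect.

Others use a repressor, GAL80, to exempt certain neurons from a genetic manipulation. Some escape repression, probably because they make too little of it, and can still produce the effect that is then credited to other cells.

Both mistakes come from assuming complete coverage without looking at the relevant cells at the relevant time.

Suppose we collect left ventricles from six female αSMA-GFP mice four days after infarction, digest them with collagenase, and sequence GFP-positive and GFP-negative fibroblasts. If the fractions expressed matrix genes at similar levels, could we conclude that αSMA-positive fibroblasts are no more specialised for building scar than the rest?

We could not, because this design also trusts a tool to reach everyone, and those it misses narrow the contrast. Here the escapers are myofibroblasts that contain αSMA protein but remain dark, probably because the reporter lags. They fill the comparison tube and can conceal a real specialisation.

At day 4, almost 90% of green cells are genuine, but they represent only about a fifth of αSMA-positive cells. GFP-negative therefore cannot mean αSMA-negative. Either harvest on day 10, when both measures exceed 90% but the biology has moved on, or keep day 4 and sort fixed cells with an αSMA antibody, piloting RNA quality first. Before sequencing, check the negative fraction for αSMA protein and its transcript, Acta2.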